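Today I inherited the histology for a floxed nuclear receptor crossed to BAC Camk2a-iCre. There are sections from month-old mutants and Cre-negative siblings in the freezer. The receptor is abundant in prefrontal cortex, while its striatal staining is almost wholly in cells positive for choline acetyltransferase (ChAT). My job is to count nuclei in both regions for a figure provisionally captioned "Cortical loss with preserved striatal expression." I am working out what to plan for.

Roughly 80% of striatal cholinergic interneurons recombine with this driver, whatever its reputation for projection neurons. That caption will probably have to go. If our allele deletes efficiently, I should see receptor-positive striatal nuclei fall by about 80–90%. I will count them per square millimeter in matched sections, then tally ChAT cells independently. Steady ChAT density would tell me that the neurons survived without their receptor. Since the estimate is thinly supported and loci differ, I will also request a reporter cross and measure what proportion of ChAT cells it labels.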